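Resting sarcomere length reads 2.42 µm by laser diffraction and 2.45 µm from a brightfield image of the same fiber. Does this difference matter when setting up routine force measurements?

No, that is good agreement, and you can go ahead. The difference is 0.03 µm, or about 1.2%, which is within the usual uncertainty of these methods. The laser averages many sarcomeres through the fiber's thickness, whereas the image samples a smaller patch, so they rarely match exactly.

In a skeletal fiber near this length, 0.03 µm changes maximal force by about 2% at most. Passive tension and submaximal force are more sensitive to length, but a small, consistent offset will affect all your groups alike.

Choose one method for setting length and use it throughout. I would use the laser because it is quick, and keep brightfield for spotting twists, damage or uneven striations. If the diffraction line is broad or faint, measure across at least 20 sarcomeres in two or three parts of the image instead. There is no need to apply a correction or average the two readings.

Set the length in relaxing solution near the middle of the fiber, and record which method you used. It is worth rechecking after the first maximal activation, because settling at the attachments can shift resting length by more than the difference you are seeing.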